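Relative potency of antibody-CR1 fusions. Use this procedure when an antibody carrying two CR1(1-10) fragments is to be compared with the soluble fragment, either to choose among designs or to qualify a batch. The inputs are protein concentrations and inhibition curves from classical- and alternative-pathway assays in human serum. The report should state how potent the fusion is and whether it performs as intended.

A report that calls twofold potency normal in every assay can approve broken protein and flag intact protein as anomalous. Paired CR1 units typically give 6 to 12 times the monomer's molar potency in the alternative pathway, while remaining roughly additive in the classical pathway. The probable explanation is avidity for clustered C3b, from which C4b-based convertases offer less benefit.

1. Titrate both proteins on one plate through both plateaus, applying the same serum dilution and any correction to each. Truncated curves and mismatched corrections distort the comparison.

2. For each pathway, compute R as monomer IC50 over fusion IC50, in moles of whole protein. Mass units would penalize the heavier fusion. R/2 gives the improvement per fragment.

3. Record where the fragments attach, because position affects activity. Both heavy-chain C-termini are the preferred sites, and N-terminal attachment particularly weakens classical inhibition.

4. For the preferred format, begin with an alternative range of 4 to 15 and a classical range of 1 to 3. Separate ranges preserve the avidity gain as a test of integrity.

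5. Replace these judgment-based ranges with the mean of log R plus or minus three standard deviations from independent runs of verified batches. Only such runs reveal your own variability.

6. Interpret the results jointly, since the pattern points to the fault. An alternative R of 1 to 3 suggests lost bivalency despite a classical pass, so look for clipping. When both are low, investigate inactivation or overestimated concentration. Above range, investigate the reference, the concentration and aggregation.

7. Corroborate by hemolysis, and include a single-CR1 fusion, an untargeted bivalent Fc fusion and the parent antibody, which should not inhibit. These controls test the inferred role of valency. Assay C3d binding directly, because R cannot establish targeting.

8. Redetermine the ratios for other regulators, linkers, serum species or multivalent references, because these expectations come from one protein family.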